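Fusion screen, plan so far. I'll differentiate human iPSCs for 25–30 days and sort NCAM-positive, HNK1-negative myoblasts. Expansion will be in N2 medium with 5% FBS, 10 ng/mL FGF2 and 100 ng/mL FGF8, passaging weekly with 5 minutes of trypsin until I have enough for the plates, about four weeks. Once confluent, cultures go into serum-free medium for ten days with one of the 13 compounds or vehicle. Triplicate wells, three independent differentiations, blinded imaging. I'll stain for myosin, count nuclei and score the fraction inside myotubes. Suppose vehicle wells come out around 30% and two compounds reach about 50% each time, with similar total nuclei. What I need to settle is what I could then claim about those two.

The four weeks of expansion deserve a look first, because myoblasts can senesce or lose myogenic capacity with passage, and a compound might then merely rescue a failing culture. But this is only about four passages of developmentally young cells, with brief trypsinisation and with serum and FGFs supporting growth. Deterioration severe enough to change the interpretation should show up as stalled expansion, failure to reach confluence or poor myotube formation. Vehicle wells reaching 30% across three differentiations argue against it, and similar final nuclear counts make a large survival effect unlikely.

The fraction could also rise because a compound removes non-myogenic cells that escaped the sort. Going from 30% to 50% that way alone would require losing about 40% of all nuclei, which your counts would reveal. An exactly compensating expansion of myogenic cells is possible, but is a much less economical explanation.

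The real limit is that your score combines entry into differentiation with fusion itself. A compound that makes more cells express myosin can raise it as much as one that helps differentiated cells merge. Your existing images can help separate these. Define myotubes as having at least two or three nuclei, then compare the fraction of all nuclei in myosin-positive cells with the fraction of those nuclei that lie in myotubes.

With the result you describe, you could claim that both compounds reproducibly increase myotube formation in these iPSC-derived myoblasts, raising the fusion index by about 20 percentage points, or roughly 1.7-fold, without an appreciable change in total nuclei. That holds for the tested dose, cell line and ten-day serum-free conditions. They would be sound hits to take into dose-response testing and another line, while direct action on the fusion machinery or improved muscle function would need separate evidence.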